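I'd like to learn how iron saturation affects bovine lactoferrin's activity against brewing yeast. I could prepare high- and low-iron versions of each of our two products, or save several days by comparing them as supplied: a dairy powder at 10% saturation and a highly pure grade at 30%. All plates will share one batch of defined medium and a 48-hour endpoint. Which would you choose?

**Reply**

Most people would worry about varying background iron, but your single batch of medium takes care of that. My concern is that the shortcut changes manufacturer along with the variable of interest. Each process leaves its own minor components, whose effects get attributed to something on the label. In sugar analysis, a fucose-removing enzyme can seem to find fucose where there is none, probably because another enzyme tags along.

Your likely passengers are lactoferrin fragments. If the powder has more, it will probably look far stronger, and you would credit its lower iron.

Take the longer route. Though few products have been characterised, intact protein can remain about 16-fold weaker than fragment-rich powder even when stripped to lower saturation. Check yours by SDS-PAGE at 2 and 100 μg per lane. Deplete by dialysis against pH 3 citrate, then water, for a day each. Load with ferric nitrilotriacetate at two irons per protein, then dialyse. Remeasure protein and iron, and test alongside untreated portions. The powder may stay active after dialysis and fail after loading, which doesn't exclude fragments, so estimate iron's effect only within each product.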